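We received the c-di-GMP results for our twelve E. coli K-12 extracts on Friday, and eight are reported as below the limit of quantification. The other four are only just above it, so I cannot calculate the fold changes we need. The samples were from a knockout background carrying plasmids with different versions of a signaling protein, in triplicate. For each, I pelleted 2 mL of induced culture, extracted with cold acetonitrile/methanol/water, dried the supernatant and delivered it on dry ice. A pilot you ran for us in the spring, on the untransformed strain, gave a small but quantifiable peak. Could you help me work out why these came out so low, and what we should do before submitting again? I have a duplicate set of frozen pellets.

The likeliest cause is too little material. K-12 contains little c-di-GMP, and your pilot was already near the limit, so slightly fewer cells or lower recovery could explain this. Please compare its volume, harvest density and genotype with this batch.

We should first review internal standard signals and quantification limits for both runs. A weak standard would suggest ion suppression or losses after its addition, calling for cleanup. A normal one points to low input, incomplete extraction or biology. Do the four measurable samples include one complete triplicate? That would suggest a real difference between variants. Check expression by Western blot too, and bear in mind that an active phosphodiesterase should lower levels. If any variant is a catalytically dead cyclase, it may also push c-di-GMP below the knockout's own level, so it cannot serve as your baseline. This doesn't happen in every system, so check it against the knockout carrying empty vector.

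Hold most of the duplicate pellets while we test two. Add labeled standard at extraction, extract three times and pool the supernatants, then we can redissolve them in a smaller volume. If they read several times above the limit, process the rest that way.

Otherwise, regrow and harvest 10 to 20 mL quickly in the cold, scaling up the solvent and keeping the residue for protein normalization. Include an active cyclase control, and submit a few first. If your protein degrades c-di-GMP, use a pdeH deletion to raise the baseline. Either way, include the identically induced empty-vector knockout as your reference. Please report unquantifiable results as upper bounds, and don't calculate fold changes by substituting values for them.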